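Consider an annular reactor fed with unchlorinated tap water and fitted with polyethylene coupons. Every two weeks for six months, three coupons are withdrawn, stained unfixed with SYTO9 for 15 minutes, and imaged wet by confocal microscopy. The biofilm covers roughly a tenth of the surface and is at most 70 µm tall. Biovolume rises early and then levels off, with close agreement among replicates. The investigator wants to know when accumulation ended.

Confocal biovolume arises from dye diffusing into clusters and lighting up the voxels it reaches. Even in sparse, thin biofilms, large clusters may stain only on the outside. Their cores go uncounted, so biovolume can stay flat while cells multiply severalfold. Replicates share this bias.

Before dating a plateau, inspect XZ and YZ sections through the largest clusters at every time point, because projections hide dark cores. Split each new coupon. Image one piece, and sonicate, scrape, and rinse the other for flow cytometric counts and intracellular ATP. Multiply each concentration by the pooled volume and divide by the sampled area.

If clusters are hollow while counts and ATP rise, take the trend from counts and ATP. Report biovolume as a lower bound, alongside a value with cluster outlines filled, which may include real voids.

Poor dye penetration is the probable cause, although light attenuation and true cavities also darken cores. Test it by staining mature biofilm longer and seeing whether the interiors brighten.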